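A vial of sediment dosed with mercuric chloride can go on respiring. Microbes keep turning leftover labelled sugar into carbon dioxide during storage, inflating the respiration credited to the experiment. Why the poison sometimes fails is unknown.

Likewise, gut lining that is quickly scraped and frozen can yield the transporter protein LAT4 too degraded to measure, probably because scraping mixes broken cells with digestive enzymes. Washing thoroughly and detaching intact villi gives usable protein.

In both, a step trusted to halt change leaves room for more.

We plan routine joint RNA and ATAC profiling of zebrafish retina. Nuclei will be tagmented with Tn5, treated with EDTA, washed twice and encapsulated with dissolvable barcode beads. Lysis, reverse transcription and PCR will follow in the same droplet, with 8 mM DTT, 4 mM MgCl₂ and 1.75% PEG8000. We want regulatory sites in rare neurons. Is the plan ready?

This plan also relies on a stop holding while reactants remain together.

| Part | Sediment | Gut | Droplet |
|---|---|---|---|
| Trusted stop | Poison | Freezing | EDTA, washes |
| Survivor | Microbes | Probably proteases | Probably Tn5, adapters |
| Target | Sugar | LAT4 | Released DNA |
| Error | Excess CO₂ | Lost protein | Background reads |

In mouse fibroblasts, raising MgCl₂ from 2 to 4 mM gains RNA but reduces the fraction of ATAC reads in peaks (FRiP). Suspect this in retina too, where it could obscure rare sites.

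Run a pilot first. The droplet's other enzymes must keep working, so suppression has to be selective. Before encapsulation, add unamplifiable decoy DNA (1 µM final) and a 3′-blocked adapter-complementary oligonucleotide (0.5 µM final). Split one preparation among 2 mM, 4 mM alone, and 4 mM with decoy, blocker or both. At matched depth, the additives should give FRiP near the 2 mM value while retaining the 4 mM RNA yield.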